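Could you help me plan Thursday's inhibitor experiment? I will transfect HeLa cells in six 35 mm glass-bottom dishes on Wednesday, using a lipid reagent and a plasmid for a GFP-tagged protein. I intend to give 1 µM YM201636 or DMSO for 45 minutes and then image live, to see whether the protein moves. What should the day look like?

The usual move is to swap straight into drug medium, but that leaves traces of transfection reagent, which can precipitate YM201636 and reduce your dose even when the stock looks perfect.

Add mock-transfected and untransfected dishes on Wednesday, then follow this plan.

1. Warm at least 48 mL of complete medium, plus 8 mL per extra dish. Use some to make the drug and DMSO media.
2. **Wash every dish three times or more** with about 2 mL of plain complete medium, rocking gently and refilling promptly after each aspiration.
3. Add treatments and incubate for 45 minutes.
4. At the start and end, check for particles against your transfected DMSO dishes.

Expect only a few small vacuoles under these conditions. They show activity without proving full delivery, so compare the two extra controls after giving both the same drug medium. Should the mock dish lag, or particles appear, wash more on the next attempt before raising the concentration. Three washes is a cheap safeguard drawn from bench observation, and the best number is untested.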